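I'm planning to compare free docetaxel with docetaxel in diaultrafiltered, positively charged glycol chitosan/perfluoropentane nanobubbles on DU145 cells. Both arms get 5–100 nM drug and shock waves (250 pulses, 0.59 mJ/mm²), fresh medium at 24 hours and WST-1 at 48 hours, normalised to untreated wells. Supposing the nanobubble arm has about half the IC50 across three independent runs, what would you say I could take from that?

Let's imagine we report a twofold gain in potency and it later proves misleading, even though the untreated wells looked healthy. What could they have hidden?

We could start with the dose. Diaultrafiltration removes unincorporated drug, so the nanobubble concentration should come from an assay of the washed preparation. However, unaccounted losses would make that arm look weaker. To fake our result, we would need twice the drug we thought we had, or to lose half the free docetaxel, and neither is likely with ordinary handling.

Next we have the carrier. A cationic shell can damage membranes, and bubbles can seed cavitation under shock waves. On a curve with a Hill slope near one, roughly 25% extra cell loss would halve the apparent IC50. At nanomolar drug concentrations, though, we are probably diluting the carrier thousands of times, and washing has removed soluble additives, so direct toxicity is unlikely. Cavitation is harder to size, but it would be a real effect of the combined treatment and would limit only our explanation of it. Damage from shock waves alone is shared by both arms, although it can lower both IC50s relative to untreated wells.

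So we can reasonably conclude that, with these shock waves and this schedule, the nanobubble formulation is about twice as potent as free docetaxel at reducing the WST-1 signal in DU145 cells. To attribute that to shock-triggered drug delivery, we would also need matched empty bubbles with shock waves, and both drug arms without them.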